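How can a longer list of candidates give you fewer right answers? Protein analysts identify peptides by matching mass spectra against a list, and each spectrum gets one winner. Add doubtful predicted sequences, and near misses take spectra from the true peptides. The originals haven't changed, but they now have rivals for something in fixed supply.

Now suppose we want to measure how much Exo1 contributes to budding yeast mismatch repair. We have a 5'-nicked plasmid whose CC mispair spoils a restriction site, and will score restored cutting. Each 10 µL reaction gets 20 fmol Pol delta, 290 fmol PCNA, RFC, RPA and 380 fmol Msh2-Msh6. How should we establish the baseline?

Here too, two parties want one thing, and the newcomer can make the original look feeble. The clamp PCNA is our spectrum. Pol delta is the true peptide, using the clamp to displace the nicked strand and restore the site without excision. Msh2-Msh6 is the added candidate, although competition is only the likely mechanism. A polymerase-only baseline will therefore be too high, and subtracting it will shortchange Exo1.

We can't strike this rival from the list, because repair needs it. At our 1.3 molecules per PCNA trimer, Msh2-Msh6 nearly abolishes displacement, through its PCNA interaction and without needing to bind the mispair. So run the polymerase mix alone, with Msh2-Msh6, with about 1 fmol Exo1, and with both. Expect the first to give product with one slow, flap-bearing fragment, the second almost nothing, and the reaction with both to give two normally sized fragments. Measure Exo1's contribution against the second.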